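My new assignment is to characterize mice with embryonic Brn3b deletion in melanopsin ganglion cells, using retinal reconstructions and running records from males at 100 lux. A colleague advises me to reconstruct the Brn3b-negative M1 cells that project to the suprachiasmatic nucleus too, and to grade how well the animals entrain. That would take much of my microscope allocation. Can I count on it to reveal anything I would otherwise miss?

Yes, I can. Those M1 cells develop smaller somas and arbors in this knockout despite their label, and skipping them would hide that. Counts alone won't reveal it, because melanopsin-labeled cell numbers hold steady. Likewise, the males still entrain, so the deficit appears when I grade the rhythm: amplitude falls, daytime running rises, and onsets become earlier and less consistent.

These measurements won't settle whether Brn3b acts within those cells, but my job is to describe the phenotype. I'll book the time, count and reconstruct them at matched retinal locations, and score all three rhythm features.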